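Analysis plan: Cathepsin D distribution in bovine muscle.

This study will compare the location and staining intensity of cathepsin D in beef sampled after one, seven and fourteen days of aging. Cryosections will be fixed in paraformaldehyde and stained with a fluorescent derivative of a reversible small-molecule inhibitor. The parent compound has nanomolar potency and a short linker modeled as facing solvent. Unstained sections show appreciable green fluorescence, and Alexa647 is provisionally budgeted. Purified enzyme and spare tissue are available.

The label will be selected on binding, with autofluorescence considered only among probes that pass. A fluorophore of similar size to the inhibitor contributes to the ligand despite a solvent-facing attachment, and can shift potency by about a hundredfold. Selecting on background alone could make poor binding look like scarce enzyme.

Alexa488 will be conjugated first, followed by Alexa568 and Alexa647 if material permits. This preference for sulfonated rhodamines rests on limited experience with BACE1 and may not apply to cathepsin D. Each conjugate will therefore be compared with the parent in a single activity assay, with probe-only wells for fluorescence correction.

Occupancy before washing will be estimated as c/(c + Kd), where c is free probe concentration and IC50 serves as a rough proxy for Kd. Promising conjugates will be titrated from 100 nM on spare sections fixed exactly as the study samples will be. Unfixed sections will be run in parallel to expose fixation effects, but cannot qualify a probe.

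Aging times will be compared only after fixed-section staining proves blockable by preincubation with about 2 µM unlabeled inhibitor.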